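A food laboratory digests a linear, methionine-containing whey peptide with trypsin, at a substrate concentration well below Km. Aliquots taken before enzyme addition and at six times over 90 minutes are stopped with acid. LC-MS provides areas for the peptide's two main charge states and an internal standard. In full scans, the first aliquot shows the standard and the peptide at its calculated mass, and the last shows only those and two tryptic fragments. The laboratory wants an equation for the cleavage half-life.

Begin with where the molecules can go. At any time, the starting concentration P(0) is divided among unchanged peptide P(t), modified but full-length peptide X(t), and peptide that has been cut, C(t):

P(0) = P(t) + X(t) + C(t).

The uncut concentration is P + X. When methionine oxidizes during a digest, X can become large, and its ions must be recorded and added to avoid overstating cleavage. Here the scans at both ends of the actual reaction contain no species 16 or 32 Da above the peptide. X is therefore negligible, and the usual calculation from the unchanged peptide is correct.

1. Relate area to concentration. The area summed over the two charge states is A(t) = a × g(t) × P(t), where a is the peptide's response and g(t) represents injection volume and instrument sensitivity for that run.

2. Remove the variation between runs. The standard has a fixed concentration, so its area is S(t) = b × g(t), with b constant. The ratio R(t) = A(t)/S(t) then equals (a/b) × P(t).

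3. Normalize to the aliquot taken before trypsin was added. The constants cancel, leaving R(t)/R(0) = P(t)/P(0). Multiplying by 100 gives the percentage uncut.

4. Apply the rate law. Well below Km, and with steady enzyme activity, cleavage is proportional to substrate concentration. Thus dP/dt = −kP, which integrates to R(t)/R(0) = exp(−kt).

5. Fit this curve to all quantifiable time points. As a check, a plot of ln[R(t)/R(0)] against time should be straight with slope −k. Marked curvature would mean that a single rate constant does not describe the digest.

6. Set the remaining fraction to one half, which gives half-life = ln(2)/k.

The two tryptic fragments support assigning this loss to proteolysis. The existing areas are sufficient, and the laboratory can report the half-life together with the trypsin concentration, pH and temperature.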